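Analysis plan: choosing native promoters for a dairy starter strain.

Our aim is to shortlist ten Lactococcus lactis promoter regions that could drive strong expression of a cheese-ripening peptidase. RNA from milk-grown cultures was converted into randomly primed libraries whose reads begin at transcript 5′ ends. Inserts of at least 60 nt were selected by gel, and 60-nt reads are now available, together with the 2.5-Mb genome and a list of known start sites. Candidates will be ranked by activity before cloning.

The customary approach would be to align raw reads and rank regions by their totals. However, short inserts can pass gel selection, leaving adapter in perhaps half the reads. End-to-end alignment would drop most of these, while recovering and pooling them could favor promoters that mainly yield short products. We will therefore recover them and keep lengths apart.

1. We will search raw reads for the 3′ adapter, including any custom primer tail that default checks might miss, and plot its starting position. If it is rare and nearly everything aligns whole, we will skip recovery.

2. We will remove adapter, preserve 5′ ends, record insert lengths, and align both trimmed and untrimmed reads end-to-end.

3. Unaligned reads will lose one 3′ base at a time and be set aside at their first exact match. Only those followed by adapter will qualify as short inserts, because errors and mispriming also end matches.

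4. The minimum length will start at 14 nt and be adjusted using shuffled reads. Expected chance matches equal 2G/4^k for genome size G and length k, or about 0.02 here. Anything shorter will be reported as tentative.

5. We will count 5′ bases by strand, assigning 1/n to each of n equally good locations and retaining unique-only counts. Full-length reads, confirmed short inserts and other rescued prefixes will have separate columns.

6. We will verify that the mapping gain agrees with the number of mappable adapter-bearing reads, and that recovered ends cluster at known starts.

7. At each length, enrichment will be (reads in the regions / all mapped reads of that length) / (total region length / G), where 1 represents uniform coverage. We will include non-promoter controls and confirm patterns with unique reads, requiring adapter for short ones.

The shortlist will rest on full-length counts, with candidates dominated by short inserts flagged. Those inserts might be abortive transcripts, but this is uncertain because random priming also shortens inserts. Reporter assays will check the chosen promoters' output.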